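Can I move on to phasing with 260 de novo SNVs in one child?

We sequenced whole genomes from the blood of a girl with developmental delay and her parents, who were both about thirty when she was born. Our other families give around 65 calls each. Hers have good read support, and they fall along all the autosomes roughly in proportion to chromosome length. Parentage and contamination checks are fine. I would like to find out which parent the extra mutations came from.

Yes, go ahead. A high count can mislead when a parent's blood is dominated by cells that have lost a chromosome segment, because variants inherited from that segment then look new. Those calls pile up in one region, however, and yours cover every autosome, so that explanation is excluded.

Phase the calls and compare the paternal share with the usual 77%. A significant excess from either parent suggests germline origin, so examine signatures, preconception chemotherapy and biallelic repair defects. Balanced phasing with excess allele fractions below 0.4 would suggest postzygotic mutation.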